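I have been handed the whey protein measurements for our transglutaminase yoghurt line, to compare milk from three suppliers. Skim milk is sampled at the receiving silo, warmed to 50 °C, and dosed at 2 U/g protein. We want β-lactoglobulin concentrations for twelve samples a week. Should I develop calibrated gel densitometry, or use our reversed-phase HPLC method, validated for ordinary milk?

Trusting one retention time anywhere near a protein-modifying process gives me pause, since new products sharing that time would be counted as the original. After transglutaminase treatment, whey peaks can rise while monomers fall, probably through co-elution of cross-linked material.

But the enzyme must have touched the sample. Mine come from the silo, upstream of dosing, so they are ordinary untreated milk, exactly what the validation covers. What happens later in the vat cannot affect them.

I will use HPLC, with no confirming gels. I will prepare the samples as usual, calibrate against β-lactoglobulin standards, and report each supplier's concentrations directly from the peak areas.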